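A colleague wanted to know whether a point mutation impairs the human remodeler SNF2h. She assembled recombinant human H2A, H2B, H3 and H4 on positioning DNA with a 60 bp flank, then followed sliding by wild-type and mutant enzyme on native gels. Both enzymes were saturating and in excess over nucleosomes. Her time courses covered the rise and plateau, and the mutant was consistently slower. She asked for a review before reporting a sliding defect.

Most people would start by fitting each curve to an exponential and comparing rate constants, and that is the right approach here.

The reviewer did check where the histones came from. A remodeler given histones from a distant species can run far below its proper speed while still appearing normally regulated, as yeast INO80 does on frog nucleosomes. That situation calls for a comparison with matched histones before generalizing. Her enzyme and all four histones are human, however, so there is no species mismatch and no reason to rebuild the substrate.

She should fit the fraction remodeled to y = p + (y0 − p)exp(−kt), where y0 is the initial fraction, p is the plateau and k is the rate constant. Each independent replicate gets its own fit. She can then report the ratio of mutant to wild-type k with its uncertainty, stating the temperature, ATP concentration and DNA construct. Because both enzymes were saturating, incomplete binding does not explain the difference. Her conclusion that the mutation slows sliding can go forward.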